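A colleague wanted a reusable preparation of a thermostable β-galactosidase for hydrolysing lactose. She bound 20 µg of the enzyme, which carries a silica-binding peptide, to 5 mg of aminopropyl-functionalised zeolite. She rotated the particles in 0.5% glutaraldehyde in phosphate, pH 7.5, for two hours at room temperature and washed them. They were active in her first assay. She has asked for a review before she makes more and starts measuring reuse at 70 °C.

The aminopropyl groups are the important detail. They cover the support with primary amines, so glutaraldehyde can join each enzyme molecule directly to the surface beneath it. Her mild treatment is a sensible choice.

Dilute glutaraldehyde becomes a problem on bare zeolite, which has no amines. There, peptide binding is reversible, and permanent retention depends on proteins being linked to one another in a network. A short, cold treatment can need about 10% to achieve that. Her enzyme needs no such network, and her warmer, slightly alkaline conditions also favour the reaction. Moving to 10% would risk clumping and lost activity for no clear benefit.

She should go ahead as usual.

1. Bind 20 µg of enzyme to each 5 mg of support and wash with phosphate, pH 7.5. Avoid Tris, whose amine reacts with the crosslinker.
2. Mix 2 µL of 25% glutaraldehyde with 98 µL of buffer to make 100 µL at 0.5%, and resuspend the pellet in it.
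3. Rotate for two hours at room temperature, then wash three times with 500 µL of buffer.
4. As a routine check of attachment, give an aliquot three five-minute rounds in 1 M betaine, pH 6, at room temperature. Treat uncrosslinked particles alongside it to confirm that this eluent releases enzyme from the modified surface.
5. Assay the starting material, eluates and particles. Eluted activity would indicate incomplete attachment, while a lower total would suggest inactivation or restricted diffusion.
6. Measure lactose hydrolysis over repeated cycles at 70 °C, keeping the uncrosslinked control.

Any later adjustment should come from a titration on this support, since doses for bare zeolite do not transfer to it. Nothing in her account calls for changing the recipe now.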